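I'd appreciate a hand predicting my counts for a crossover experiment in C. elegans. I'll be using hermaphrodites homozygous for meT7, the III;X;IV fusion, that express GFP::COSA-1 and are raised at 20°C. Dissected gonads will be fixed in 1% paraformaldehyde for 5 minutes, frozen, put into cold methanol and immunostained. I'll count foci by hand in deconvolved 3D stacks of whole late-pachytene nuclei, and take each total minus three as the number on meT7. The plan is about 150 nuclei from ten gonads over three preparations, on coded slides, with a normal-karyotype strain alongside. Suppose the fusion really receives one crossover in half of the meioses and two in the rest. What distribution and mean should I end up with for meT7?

You should see four foci in about half the nuclei and five in the rest, giving one or two on meT7. The subtraction would mislead if chromosomes I, II and V often departed from one crossover each. At 20°C, however, crossover assurance and very strong interference hold each normal pair to almost exactly one COSA-1 focus. The homozygous fusion has a proper pairing partner, so there is little reason for it to disturb the others, and six foci in your normal strain will confirm the counting. Subtracting three is sound. Expect roughly 75 nuclei in each class and a mean of 1.5, with a sampling standard error of about 0.04.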